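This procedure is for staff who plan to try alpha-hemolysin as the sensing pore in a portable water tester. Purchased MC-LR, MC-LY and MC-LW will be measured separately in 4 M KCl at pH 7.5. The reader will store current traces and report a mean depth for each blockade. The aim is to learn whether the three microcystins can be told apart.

1. Begin with 50 nM MC-LR and at most 25 nM MC-LY or MC-LW. These loadings work with wild-type aerolysin, where excess causes two-level blockades that often stay blocked. They are only starting points for alpha-hemolysin, whose behaviour you must check.

2. Open the raw trace before increasing any concentration. A mean depth hides steps within an event, so the reader's summary can conceal a spoiled recording.

3. Record each standard again after dilution, holding salt and voltage constant. This isolates the effect of loading. Keep the lower concentration if stepped or uncleared events make up a smaller share. If events have one level and clear in both runs, retain the original.

4. Try longer acquisition when events are rare but clean and brief. Rarity alone does not demonstrate overload.

5. If MC-LY or MC-LW lingers at 100 mV, try 160 mV. That setting works in aerolysin, but confirm on your traces that it helps here.

6. Compare depths at one common voltage, since voltage can affect the signals. Judge the tester only at loadings that pass step 3.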